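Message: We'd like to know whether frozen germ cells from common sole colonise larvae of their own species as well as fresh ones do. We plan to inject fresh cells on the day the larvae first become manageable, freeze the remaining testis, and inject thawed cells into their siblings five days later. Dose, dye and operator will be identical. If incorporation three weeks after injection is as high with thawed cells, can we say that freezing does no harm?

Reply: I'm afraid not, because your two treatments go into hosts of different ages. People often treat a delay as a handicap, reasoning that immunity is maturing, so a tie looks all the more convincing. Yet development can also make a host more receptive, probably by bringing the target organ into a brief phase when it admits cells. A better host can then conceal a worse graft.

Your thawed cells might get exactly that advantage. They could have lost half their ability to colonise and still match the fresh ones, and you would approve a damaging freezing method.

I can't say that common sole will behave this way, but Senegalese sole gives good grounds for checking. There, the stage to inject is the start of metamorphosis, about day 10 and 5.2 mm at 22 °C. Incorporation is around a quarter, more than double what you get just four days earlier, and it drops again by the end of metamorphosis.

First use expendable cells to compare larvae before, at the start of and after metamorphosis, across several spawns. Then freeze your test tissue ahead of time, collect fresh tissue from comparable males on the day, and inject both preparations into randomly allocated siblings at whichever stage proves best.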